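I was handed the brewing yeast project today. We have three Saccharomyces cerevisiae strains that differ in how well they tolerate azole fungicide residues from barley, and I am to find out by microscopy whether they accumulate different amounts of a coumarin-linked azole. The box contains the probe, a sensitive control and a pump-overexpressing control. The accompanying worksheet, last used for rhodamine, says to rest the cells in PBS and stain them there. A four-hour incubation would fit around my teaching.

The worksheet has the cells sitting in buffer, where they will not grow. That suits rhodamine, but in Candida albicans a coumarin azole needs rich medium to give a visible signal, and glucose alone does not rescue it. I could end up calling every strain a low accumulator.

The growth explanation is unproven and may not extend to brewing yeast. I will therefore first stain both controls in PBS, PBS with 2% glucose, and YPAD, looking for a medium that labels only the sensitive one.

For YPAD, I will dilute overnight cultures 1:50, shake for two hours at 30 °C, and add 1 µM probe for two more before washing in PBS.

Four hours worries me too. This stain is a drug, and it may damage membranes and let more of itself in. I will run a time course, with a weaker enantiomer if available, and sample before the curves separate.

My readout will be cell intensity minus background, averaged over independent runs in which the sensitive control lights up.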